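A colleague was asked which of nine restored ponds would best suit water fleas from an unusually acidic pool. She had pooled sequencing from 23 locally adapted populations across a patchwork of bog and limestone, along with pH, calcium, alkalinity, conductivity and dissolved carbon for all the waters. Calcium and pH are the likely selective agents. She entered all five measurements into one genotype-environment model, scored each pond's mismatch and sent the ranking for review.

Calcium, pH, alkalinity and conductivity rise together, and 23 populations can barely distinguish their effects. Her coefficients may be noisy enough to rank ponds worse than simple environmental distance. Since the likely drivers are included, she should fit one latent factor mixed model per standardized variable and stack the effects as columns of B. With L SNPs and source-to-pond differences d, lower dᵀBᵀBd/L predicts better establishment. The resulting double-counting tends to hurt less than the noise. Only simulations support this, so she should recheck the ranking with each population omitted.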